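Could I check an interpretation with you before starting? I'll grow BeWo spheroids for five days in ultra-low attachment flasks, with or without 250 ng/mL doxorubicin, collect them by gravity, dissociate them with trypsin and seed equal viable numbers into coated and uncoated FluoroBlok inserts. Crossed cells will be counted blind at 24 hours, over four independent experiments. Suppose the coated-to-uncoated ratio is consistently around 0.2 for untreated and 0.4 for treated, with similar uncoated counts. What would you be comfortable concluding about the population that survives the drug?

The coated-to-uncoated ratio works best with the cells it was designed around: single, mononuclear cells that cross pores independently. BeWo cells are cohesive trophoblast cells that can fuse, and yours will come from drug-stressed spheroids, so I'd check how well they fit those assumptions.

Untreated spheroids might dissociate less completely, leaving clumps that cross poorly, while doxorubicin could leave enlarged or multinucleated cells. However, size and clumping should also affect passage through uncoated pores. To explain your result, they would have to halve passage through matrix in one group while leaving its uncoated count unchanged. That seems unlikely, and a look at the suspensions before seeding would reveal a gross difference.

The assay also treats cells underneath as cells that crossed, although some may be daughters born there. Untreated cells will probably divide more than treated ones, but division on both insert types largely cancels in the ratio, and 24 hours allows roughly one doubling at most. Similarly, doxorubicin fluoresces and can dim DNA stains, but any resulting counting error should apply to both insert types. Neither effect is likely to create a twofold difference specific to the coating.

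I'd be comfortable concluding that the viable cells recovered from treated spheroids are about twice as invasive through this matrix, relative to their migration, as those from untreated spheroids. The similar uncoated counts argue against a general increase in motility. That conclusion covers the cells that settled and survived dissociation, rather than every survivor in the flask. It doesn't distinguish selection of already invasive cells from a change induced by the drug, or establish stable resistance or a rise in the total number of invasive cells. Repeating the assay after drug-free recovery would tell you whether the phenotype persists.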